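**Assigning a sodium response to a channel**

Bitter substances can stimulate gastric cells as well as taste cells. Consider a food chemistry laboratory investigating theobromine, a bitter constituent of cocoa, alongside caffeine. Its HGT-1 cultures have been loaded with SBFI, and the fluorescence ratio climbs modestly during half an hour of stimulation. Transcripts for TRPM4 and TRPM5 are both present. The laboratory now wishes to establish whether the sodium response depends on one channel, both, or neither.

An inhibitor experiment assumes that the inhibitor is silent when given alone. Three common choices violate that assumption here. TPPO, a TRPM5 blocker, produces about as much signal at 500 μM as caffeine does at 3 mM, and mixing them roughly doubles the response. An investigator could thus dismiss TRPM5, although silencing it removes most of caffeine's effect. Nicotine lowers resting sodium and so can imitate inhibition. The TRPM4 blocker 9-phenanthrol interferes spectrally with SBFI and lingers after washing.

The primary test is therefore genetic. Prepare TRPM4-silenced, TRPM5-silenced, mock-transfected and non-targeting cultures, and measure the transcripts by qPCR. Reductions of 40–70% can be adequate. Divide each culture between vehicle and agonist. Because responses amount to only a few percent, allow six wells per condition and at least four independent experiments. Collect 500 nm emission every five minutes with excitation at 340 and 380 nm, and take the ratio R at 30 minutes.

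Response = R(agonist)/R(vehicle) − 1

Fractional inhibition = 1 − response(knockdown)/response(control)

Reproducible inhibition is evidence that the channel participates. To validate the readout, show that the rise requires sodium in the buffer and that histamine does not evoke it. Elemental mass spectrometry provides useful confirmation, since the percentage change in cellular sodium can be several times that in fluorescence. Proton secretion is less sensitive to knockdown and requires its own assay.

Blockers may still provide supporting evidence. TPPO's stimulatory effect is known from a single line and concentration, and its mechanism is unsettled, so test a dilution series without agonist. At a dose that preserves the baseline, run vehicle, agonist, blocker and combination, then compare combination minus blocker with agonist minus vehicle. An effect that persists in silenced cells points to another target. Where no suitable dose exists, subtraction cannot be trusted to expose inhibition, and the conclusion should rest on knockdown.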